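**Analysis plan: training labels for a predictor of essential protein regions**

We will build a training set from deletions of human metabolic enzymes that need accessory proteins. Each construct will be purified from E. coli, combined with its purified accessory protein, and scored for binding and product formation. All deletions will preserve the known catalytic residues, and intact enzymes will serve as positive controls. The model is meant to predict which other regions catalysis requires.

No region will be labelled essential from mixing alone, because the model could learn a preparation failure as a catalytic requirement. The ExoS catalytic domain made in E. coli illustrates the danger. Added 14-3-3β activates it when its tail is present. Without the tail, it binds the added partner and stays inactive, yet is active if the two are co-expressed. How often other enzymes do this is not established, so labels will be assigned by direct testing.

1. Deletions active after mixing will be labelled dispensable in vitro.
2. Every inactive deletion, including strong binders, will be co-expressed and purified with its accessory protein.
3. That complex will be assayed alongside the mixed preparation, using the same strain, induction, enzyme concentration and partner excess.
4. A catalytically dead mutant, also co-expressed, will measure contaminating activity.
5. Activity above that control only after co-expression will mark the mixing result as a false negative, and the region as nonessential in vitro.

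Inactive deletions will stay out of the training set until this comparison is complete.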